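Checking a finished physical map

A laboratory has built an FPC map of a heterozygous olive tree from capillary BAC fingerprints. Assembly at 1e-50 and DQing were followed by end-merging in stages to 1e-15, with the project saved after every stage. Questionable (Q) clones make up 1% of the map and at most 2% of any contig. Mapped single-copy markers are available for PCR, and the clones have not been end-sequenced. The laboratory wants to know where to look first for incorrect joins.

The weakest end-merges are the right place to begin in this map.

That choice would be poor if some contigs still contained roughly 20% Q clones or more. The DQer merely retries assembly at stricter cutoffs, so a false join with strong band sharing can persist from the first build, along with its Q clones. Such contigs would deserve attention before any merge. Here, however, no contig exceeds 2%. There is no Q-rich group to pursue, and the ordinary audit proceeds as follows.

1. List the merges from the saved projects, with the cutoff and number of supporting clone overlaps for each. Put the loosest cutoffs first, especially where one clone forms the only bridge.

2. Add any contig already known to carry markers from different linkage groups.

3. Test mapped single-copy markers on several clones from each side of every selected junction. This supplies evidence that is independent of the fingerprints.

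4. Retain a merge when both sides map to neighboring positions. Reject it when at least two clones belong to one chromosome and at least two others to another. Look also for clusters far apart on the same chromosome.

5. Where just one clone disagrees, correct its marker assignment or remove it, and retain the contig. Allelic clones mapping to the same interval are also no reason for a break.

6. Undo each rejected merge, and confirm that each resulting piece maps to a single region.

The link between Q content and false joins rests on limited evidence and varies among laboratories, so low values cannot certify a contig. Test a few randomly chosen contigs alongside the merges, and widen the audit if they reveal errors.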